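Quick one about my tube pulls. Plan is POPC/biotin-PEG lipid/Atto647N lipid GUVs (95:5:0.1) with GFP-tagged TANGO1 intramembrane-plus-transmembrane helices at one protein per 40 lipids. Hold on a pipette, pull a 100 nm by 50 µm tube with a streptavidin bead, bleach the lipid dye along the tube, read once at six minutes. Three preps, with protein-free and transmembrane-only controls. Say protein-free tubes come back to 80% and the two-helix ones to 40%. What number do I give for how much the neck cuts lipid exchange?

I start with what the reading responds to, which is the arrival of unbleached dye along the tube. That dye must cross the neck and then diffuse up to 50 µm, so a single reading combines both resistances.

What would I see with no neck barrier at all? For a tube fed from one end, the slowest relaxation time is 4L²/π²D. With a plausible lipid diffusion coefficient of 4 µm²/s, that is roughly 250 seconds, giving about 80% mean recovery at six minutes. Your protein-free result is therefore what diffusion along the tube alone predicts. Lowering D to roughly 0.9 µm²/s gives 40%, still with a completely open neck.

Could the protein slow lipids four- to fivefold? One protein per 40 lipids leaves roughly 13 nm² of bilayer per protein, not much more than a GFP footprint. If incorporation approaches that level, the membrane is very crowded, and a slowdown of this size is plausible, especially if the helices cluster or become enriched in the tube. The transmembrane-only control helps, but a construct with an extra embedded helix can obstruct and sort differently. If GFP proved to be largely absent from the tube, I would favour the neck much more strongly.

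So I wouldn't give a number for the neck, and in particular not 50%. I would report 40% versus 80% recovery at six minutes, equivalent to roughly four- to fivefold slower apparent diffusion if these are whole-tube averages. To locate the resistance, image GFP and record recovery profiles over time. A neck barrier gives a step at the junction with relatively even filling beyond it, whereas slow diffusion gives a gradient advancing from the base. Bleach a short mid-tube segment to measure D independently, then fit neck permeability with D fixed.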